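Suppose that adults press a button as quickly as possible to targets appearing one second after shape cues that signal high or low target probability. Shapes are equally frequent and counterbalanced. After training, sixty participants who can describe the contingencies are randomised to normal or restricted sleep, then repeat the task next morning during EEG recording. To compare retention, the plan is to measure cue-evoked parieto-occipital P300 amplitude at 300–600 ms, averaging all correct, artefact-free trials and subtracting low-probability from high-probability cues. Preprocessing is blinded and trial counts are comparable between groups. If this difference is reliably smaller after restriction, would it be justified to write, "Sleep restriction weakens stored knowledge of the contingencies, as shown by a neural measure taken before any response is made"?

Equal frequencies and counterbalancing rule out cue rarity and shape as explanations, while blinding and comparable trial counts address biased processing and unequal noise. Your window also closes 400 ms before the target, so the button press cannot produce the effect, although preparation for it could contribute.

What, then, makes the P300 difference an index of knowledge? People must know what the shapes predict, but they must also attend to them and use that knowledge to anticipate the target. Findings vary between labs, however, on whether the P300 difference depends on using the cue on a given trial. When groups are equally alert and engaged, it is reasonable to attribute a change to what they know. Here, one group is still short of sleep during recording, so you have manipulated both the night in which the memory is retained and the state in which it is expressed.

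Subtraction might seem to handle this, but it only removes effects that are equal for both cues. If sleepiness scaled hypothetical responses of 10 and 6 µV down by a quarter, their difference would fall from 4 to 3 µV with memory untouched. Keeping only correct trials does not solve it either, because someone can ignore the cue and still press when the target appears. And describing the contingencies before randomisation establishes that participants learned them, leaving open what they know the next morning.

A participant who remembers everything but is too tired to use the cues could therefore produce exactly your result, so the sentence would not be justified. A claim about storage would need a test with alertness restored, such as after recovery sleep, and before further exposure allowed relearning. For the present design, if the difference is smaller, write, "Sleep restriction reduced the P300 difference between high- and low-probability cues the next morning, which may reflect weaker retention or reduced use of the learned contingencies."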